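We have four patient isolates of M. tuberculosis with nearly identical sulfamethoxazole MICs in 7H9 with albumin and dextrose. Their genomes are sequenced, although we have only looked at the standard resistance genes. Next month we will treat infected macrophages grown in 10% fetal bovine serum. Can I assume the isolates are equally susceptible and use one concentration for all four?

Your MICs come from bacteria growing without vitamin B12, where the methionine synthase MetE recycles folate. Host cells appear to supply B12, which represses MetE. Any isolate whose other synthase, MetH, is defective can then trap folate and become far more susceptible.

Check metH for truncations. Alongside a MetH-intact reference, repeat the MICs unsupplemented, with B12 (titrating from 1 µM), and with B12 plus 1 mM L-methionine to check for simple starvation. Require drug-free growth throughout. Divide each unsupplemented MIC by its B12 value, and extend your macrophage concentrations downward wherever that ratio is large.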